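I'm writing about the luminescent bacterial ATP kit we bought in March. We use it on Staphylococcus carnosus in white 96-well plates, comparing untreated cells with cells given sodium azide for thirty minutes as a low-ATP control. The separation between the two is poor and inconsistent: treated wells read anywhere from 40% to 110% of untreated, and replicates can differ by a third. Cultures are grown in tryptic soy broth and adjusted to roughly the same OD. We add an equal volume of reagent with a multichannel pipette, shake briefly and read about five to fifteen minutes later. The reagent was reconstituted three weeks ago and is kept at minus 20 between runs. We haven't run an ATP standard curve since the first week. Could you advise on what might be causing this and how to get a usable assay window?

The likeliest problem is the azide control. Azide inhibits respiration, but S. carnosus can make ATP by fermenting the glucose in tryptic soy broth, so ATP may barely fall. Harvest at a fixed mid-exponential OD, wash twice in PBS and split the cells. Give one half 0.2% glucose and the other 20 to 50 µM CCCP without glucose for thirty minutes, matching the DMSO. If you must stay in broth, try glucose-free medium with CCCP in the treated wells.

The scatter probably comes from timing and incomplete extraction, since the signal decays and staphylococci lyse slowly. Bring everything to room temperature, reverse pipette to avoid bubbles, and shake for a full minute. Read one plate repeatedly for twenty minutes, choose the most stable point and use that delay every time. Resuspend the cells just before dispensing, and distribute both conditions across the plate.

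The reagent may also have weakened, particularly with repeated thawing, although that would reduce sensitivity more than change the ratio. Check the kit's storage limit, and freeze the next bottle in single-use aliquots.

One plate should separate these causes. Run fresh ATP standards from 0.1 nM to 1 µM in both buffer and broth, cell-free blanks, a tenfold cell dilution series, and untreated, azide and CCCP samples in quadruplicate. Standards well below your first-week readings suggest tired reagent, while low readings only in broth indicate quenching. Scattered standards point to pipetting or timing, and tight standards with scattered cells point to extraction or clumping. Read a cell-free supernatant too, because the kit also measures extracellular ATP.

Work at a density within the linear range, probably around a million cells per well, and aim for at least a fivefold window with replicates within 10 to 15%. If extraction remains erratic, try a brief lysostaphin treatment or extraction in boiling Tris-EDTA. If you only need a dependable low signal, use heat-killed, washed cells.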